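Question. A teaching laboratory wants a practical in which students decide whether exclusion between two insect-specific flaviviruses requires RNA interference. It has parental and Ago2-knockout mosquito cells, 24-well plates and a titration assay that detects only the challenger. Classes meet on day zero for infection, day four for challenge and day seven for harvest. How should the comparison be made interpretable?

Model answer. One lengthy treatment is being applied to cells with unequal defences. Beyond what cells tolerate, broad injury imitates a specific action. Streptozotocin, for example, selectively kills insulin-producing cells in cultured islets, yet slightly more destroys almost everything.

Here the normally mild first infection can severely harm the knockout. Challenger titres would probably fall for want of healthy hosts, and students would declare Ago2 dispensable.

Matched densities and equal challenge-only titres cannot exclude this. Add mock and first-virus-only wells for each line, examine them through day seven, and calculate MTT viability as 100 × infected signal / mock signal. Report it beside log10(challenge-only titre / pre-infected titre). Accept "Ago2 is not required" only if exclusion persists and both lines remain comparably healthy.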